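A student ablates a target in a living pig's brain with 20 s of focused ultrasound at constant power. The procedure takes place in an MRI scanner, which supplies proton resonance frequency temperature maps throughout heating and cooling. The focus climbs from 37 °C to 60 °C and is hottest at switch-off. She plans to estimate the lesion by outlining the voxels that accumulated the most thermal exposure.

**1. Should she expect the damaged center to show less gain than its rim?**

No. That can happen in optoacoustic imaging of brain near 780 nm, where coagulation increases scattering and probably keeps light from the core. There, one looks for interrupted heating curves in shells around the focus. Her temperatures come from MR phase, which does not depend on light delivery, so ordinary thermal dose mapping applies.

**2. How should she calculate the lesion volume?**

She should correct phase drift using unheated tissue, then sum Δt × R^(43 − T) over heating and cooling for each voxel. Here Δt is the frame interval in minutes, T is in °C, and R is 0.5 at or above 43 °C and 0.25 below. She then adds up the volumes of voxels exceeding a damage threshold, conventionally starting at 240 equivalent minutes.

**3. What still needs checking?**

Reported damage thresholds vary between laboratories, as do findings on the optoacoustic downturn. She should verify her own outline against stained sections.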